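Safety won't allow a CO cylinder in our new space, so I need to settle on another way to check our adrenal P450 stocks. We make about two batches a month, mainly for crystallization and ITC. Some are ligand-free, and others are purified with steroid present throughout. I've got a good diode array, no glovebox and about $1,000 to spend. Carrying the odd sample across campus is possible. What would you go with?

I'd keep the CO difference assay and use CO-saturated buffer, filled in a lab across campus. It holds about 1 mM CO, so 10 mL contains only about 0.25 mL of gas, a much easier request for Safety. Serum vials, butyl stoppers, a crimper and a gastight syringe should fit your budget.

With their approval, sparge buffer in the host's hood for 10 minutes, seal with little headspace and refill for each batch. Add detergent only at use, since it foams. Mix enzyme 1:1 with this buffer to give 1 to 2 µM in a nearly full, stoppered cuvette. Blank, add fresh dithionite and scan until the peak plateaus, using 91 mM⁻¹ cm⁻¹ for A450 minus A490. Validate it once against conventional bubbling.

Steroid-bound stocks can develop the peak slowly or incompletely, so always record the oxidized Soret too. Calibrate that for each enzyme and ligand by pyridine hemochrome (34.7 mM⁻¹ cm⁻¹ at 557 nm, reduced), and use it for crystallization and ITC concentrations.

If you make CYP11B1 or CYP11B2, even a plateau can read low because dithionite only partly reduces them. Use the oxidized, substrate-saturated Soret (96 mM⁻¹ cm⁻¹ at 393 nm, if fully high spin). For ligand-free CYP11B1, 5 mM Cymal-5 in the cuvette can give full conversion, which you should confirm in absolute spectra.

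If Safety refuses even dissolved CO, use the Soret and its ratio to A280 routinely. Add a substrate titration for ligand-free stocks, or displacement with a tight-binding azole for steroid-bound ones. These don't measure P420 directly, so carry any suspect batch across campus.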